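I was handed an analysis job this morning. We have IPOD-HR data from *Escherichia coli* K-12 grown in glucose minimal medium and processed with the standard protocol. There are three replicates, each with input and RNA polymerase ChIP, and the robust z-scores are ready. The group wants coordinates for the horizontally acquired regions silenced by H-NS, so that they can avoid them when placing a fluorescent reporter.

I first need to know which way H-NS domains point. Silencer-bound DNA can be depleted from the interphase, as with Rok in *Bacillus subtilis* and apparently much H-NS territory in *Vibrio cholerae*. A search for enrichment would miss such regions. But this is *E. coli* under the standard protocol, where H-NS domains score positive, so ordinary calling will do.

I will smooth the scores over 256 bp and 512 bp. A domain starts wherever the 512 bp track's median across at least 1,024 bp exceeds the 90th percentile of the 256 bp track. I will extend it while the median stays above that cutoff, stopping at zero crossings. Since the group wants places to avoid, I will also supply loose calls at the 75th percentile.

Then I will check for low polymerase occupancy, replicate agreement and adequate unique input coverage, marking poorly mapped repeats as unknown. After comparing the calls with AT content and known H-NS sites, I can send over the coordinates.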